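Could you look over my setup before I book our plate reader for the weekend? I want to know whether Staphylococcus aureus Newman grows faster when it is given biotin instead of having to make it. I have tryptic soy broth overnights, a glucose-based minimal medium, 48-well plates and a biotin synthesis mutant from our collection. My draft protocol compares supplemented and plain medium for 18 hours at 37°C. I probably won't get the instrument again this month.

Your only run is set at 37°C, where this organism may gain nothing from biotin. Use 30°C instead. Synthesis need not limit growth at the optimum, whereas in cooler cultures a supply can cut doubling time by roughly a third. Adapting the membrane to cold may raise demand for biotin, which fatty acid synthesis requires, but that explanation is unproven.

1. Set the reader to 30°C. If more slots open up, run both treatments at 37°C and 45°C as well.

2. Treat the medium with streptavidin if it might contain traces of biotin, because a few nanomolar fully supports growth.

3. Wash the overnight cells once and dilute to OD600 0.0001 to limit carryover. Starvation passages should be unnecessary.

4. Prepare replicate wells with no biotin or 4 nM biotin, plus blanks. A workable format is 500 µL per well, shaken and read every 15 minutes.

5. Give the mutant both treatments. It should grow only with biotin, which confirms that the medium is depleted.

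6. Book for the slower culture, using time = lag + doubling time × log2(target OD/starting OD). Expect doubling times of hours and allow about 40 hours, since 18 would be too short. A larger inoculum saves time but brings more biotin with it, so test that change first.

7. Fit ln(blank-corrected OD) against time over each curve's exponential phase. Doubling time is ln2/slope. State the temperature and medium beside every value.

If the mutant behaves correctly but Newman shows no difference, try another temperature before starving the cells further or deciding that biotin has no effect.

The evidence is narrow, and other labs have had mixed results. When you can, confirm the response in your strain and medium by repeating the 30°C and 37°C comparisons with fresh cultures.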